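A dip appears at transcript ends when DNA packaging is averaged over a catalogue of unstable yeast RNAs. Confirmed members lack a clear dip. It comes mainly from a minority of doubtful entries, possibly stable RNAs listed by mistake.

Likewise, dissolving the stain in a bacterial biofilm well adds the surface ring to the bottom film. Oxygen-free respiration can thicken the bottom greatly, yet a heavy ring makes the change look slight. Both summaries assign one part's behaviour to the whole.

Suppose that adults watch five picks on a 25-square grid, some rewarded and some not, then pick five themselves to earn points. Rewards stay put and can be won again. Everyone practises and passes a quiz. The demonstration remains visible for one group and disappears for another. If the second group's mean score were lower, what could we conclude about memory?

This mean also merges contributors who may behave differently, so a large change in a few would resemble a mild change in all.

| Yeast | Biofilm | Grid task |
|---|---|---|
| Catalogue average | Total stain | Mean score |
| Doubtful entries | Bottom film | People who switch strategy |
| Confirmed entries | Ring | Everyone else |

We could conclude that hiding costs points, but blaming memory may overstate forgetting. For unknown reasons, hiding can lead a minority to reproduce the demonstration exactly, misses included, despite practice and good comprehension. They have remembered every location.

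Classify people first. Exclude all-hit demonstrations, where copying is correct, and mark anyone who matches the whole set on at least half the remaining trials. Report the gap with and without them. If it largely disappears, attribute it to that subgroup.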